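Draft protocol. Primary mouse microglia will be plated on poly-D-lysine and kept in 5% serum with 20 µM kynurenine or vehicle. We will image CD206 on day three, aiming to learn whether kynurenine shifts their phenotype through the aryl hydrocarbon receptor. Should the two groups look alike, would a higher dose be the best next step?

Comments. This is a single early reading of a compound that cells can metabolize. If activity belongs to a downstream product, the response must wait for that product to accumulate. A short experiment then misses the effect, and a long one credits it to the wrong molecule.

Microglia can make quinolinate from kynurenine, so a blank on day three could lead you to dismiss a real response, and more precursor might not shorten the wait. In mouse macrophages, kynurenine needs nine to ten days to raise CD206. The likely mediator there is quinolinate, with a proposed route through NMDA receptors, Foxo1 loss and PPARγ. Whether microglia respond similarly needs testing.

1. Keep the dose, add a 20 µM quinolinate arm, and image on days three, six and ten.
2. Run all three arms with and without the kynurenine 3-monooxygenase inhibitor UPF648.
3. Measure quinolinate by mass spectrometry to time its appearance and verify the block.
4. Look for loss of the kynurenine response with the quinolinate response intact. If kynurenine survives a verified block, turn to direct signaling or another metabolic branch.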